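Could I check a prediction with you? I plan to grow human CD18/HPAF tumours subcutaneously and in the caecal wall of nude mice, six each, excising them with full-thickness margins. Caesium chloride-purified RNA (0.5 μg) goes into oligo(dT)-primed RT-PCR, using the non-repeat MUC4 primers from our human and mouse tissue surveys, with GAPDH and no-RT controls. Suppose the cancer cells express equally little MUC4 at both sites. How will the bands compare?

The bands will reflect everything in the excised tissue that your primers can amplify, so I would start with the margins. Under the skin, you will collect skin, fat and connective tissue, which should contribute little Muc4. A full-thickness caecal margin includes mouse large-intestinal mucosa, which normally expresses it abundantly. If the same primer pair served both your human and mouse surveys, it will amplify that transcript too, probably at a similar product size.

The likely amounts are enough to matter. Your 0.5 μg of RNA represents roughly 25,000 to 50,000 cells. As a rough illustration, 40,000 cancer cells averaging 0.1 to 1 transcript each would supply 4,000 to 40,000 copies. If just 5% of the sample were mucosa, about 2,000 cells with 100 transcripts each would add 200,000. That is a 5- to 50-fold excess of mouse template, or a lead of about three to six cycles. On those assumptions, mucosa would have to be well below 1% of the sample to be negligible, which is unlikely with these margins.

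PCR saturation could narrow the difference, since both reactions may approach a plateau by 35 to 40 cycles, but it would not make the comparison valid. Your controls won't expose the mouse contribution either. Caesium chloride purification and no-RT reactions address genomic DNA, whereas this is real polyadenylated RNA, and GAPDH can look identical in both samples.

I would expect stronger MUC4 bands from the caecal tumours, varying with how much mucosa each includes, and faint or absent bands from the subcutaneous tumours. This would look like induction by the caecal site even though the cancer cells have not changed. Use human-specific primers for both MUC4 and GAPDH, confirm that tumour-free mouse caecum gives no product, and measure before the plateau. Human-specific in situ hybridisation or immunostaining would confirm which cells are expressing it.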